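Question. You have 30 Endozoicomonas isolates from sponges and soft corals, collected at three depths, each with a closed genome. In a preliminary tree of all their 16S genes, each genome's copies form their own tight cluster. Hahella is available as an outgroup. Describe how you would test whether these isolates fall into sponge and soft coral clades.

Model answer. The marker occurs several times per genome, which raises the possibility that branches reflect gene copies instead of organisms. For that to mislead, a copy must group with its counterparts in other strains, away from its companions in the same cell. This can happen in Endozoicomonas, splitting one symbiont into several apparent lineages and creating or concealing host patterns.

Here, however, each genome's copies stay together, and no sequences come from unexamined strains. Any copy puts its isolate in the same place, so sorting by copy type is unnecessary.

I would pool the sequences, align them with the outgroup, and infer maximum-likelihood, parsimony and Bayesian trees. I would then map hosts onto the strict consensus and report the host-restricted clades that it retains, counting each isolate once.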